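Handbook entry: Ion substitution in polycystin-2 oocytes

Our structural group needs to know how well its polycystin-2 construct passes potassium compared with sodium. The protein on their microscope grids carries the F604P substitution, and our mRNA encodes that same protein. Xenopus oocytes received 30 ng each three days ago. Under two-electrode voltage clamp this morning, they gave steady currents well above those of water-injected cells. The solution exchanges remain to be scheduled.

1. Check the construct, because it sets the schedule. Wild-type polycystin-2 needs about 90 ng and seven days, and looks silent at days 3–5. F604P cannot reliably replace it, since polycystin-1 can affect them oppositely. Here, however, F604P is itself the subject.
2. Record today, because the current is already clear. Keep the dose at 30 ng, since doubling it can kill most oocytes.
3. Measure reversal potentials in equimolar NaCl and KCl, because their difference gives the answer: P_K/P_Na = exp[F(E_K − E_Na)/RT].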